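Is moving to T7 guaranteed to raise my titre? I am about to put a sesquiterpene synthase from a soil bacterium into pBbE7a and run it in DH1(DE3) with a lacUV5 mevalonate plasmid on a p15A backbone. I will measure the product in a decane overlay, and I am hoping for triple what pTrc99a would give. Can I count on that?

Go ahead with the whole T7 package, and grow a pTrc99a control beside it in DH1(DE3) with the identical mevalonate plasmid. Tripling is what to expect from the Streptomyces pentalenene and epi-isozizaene synthases on a lacUV5 pathway, probably because trc makes too little enzyme. Chamomile α-isocomene synthase barely benefits, though, and coming from a bacterium does not guarantee that yours will. Give both strains the same medium, induction and overlay, measure them at 72 hours, and stay with T7 if it comes out ahead.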